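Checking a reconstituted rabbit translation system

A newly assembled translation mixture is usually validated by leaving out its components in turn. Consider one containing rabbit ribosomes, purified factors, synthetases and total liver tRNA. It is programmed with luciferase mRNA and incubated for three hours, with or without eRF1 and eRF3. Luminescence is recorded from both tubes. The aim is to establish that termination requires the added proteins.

Judge this requirement by product length. Over hours without release factors, mismatched tRNAs apparently decode the stop codon, so ribosomes move on and can make extended luciferase with nearly full activity. Use an N-terminally tagged reporter and blot both reactions, with and without RNase A treatment. Dependence appears as longer, RNase-resistant products in the omission lanes. Allow 0.11 kDa per codon to the next in-frame stop or transcript end. This behavior is documented in one human system and reports elsewhere vary, so compare light and size in your own preparation.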